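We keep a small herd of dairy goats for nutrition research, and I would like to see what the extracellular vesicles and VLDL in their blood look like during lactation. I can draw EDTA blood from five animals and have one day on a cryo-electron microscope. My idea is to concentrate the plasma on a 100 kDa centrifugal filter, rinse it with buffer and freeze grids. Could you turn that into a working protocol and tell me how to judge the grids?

Prepare your main samples by size exclusion chromatography. Healthy human plasma, frozen and then washed on a 100 kDa filter, gives a highly granular background with discernible VLDL, a few small vesicles and indistinct LDL. That description rests on a small amount of visual inspection. In goats the matter is unsettled, so assume neither visible nor hidden LDL. The column clears the human background, which makes it the sensible starting point for your targets.

Spin the blood twice at 2500 × g for 15 minutes at 20°C, and filter the plasma at 800 nm. Load 0.5 mL onto a 35 nm qEVoriginal Gen 2 column in DPBS. Let 2.9 mL pass, then collect four 0.4 mL fractions. Vesicles and VLDL elute together. The separation is meant to remove LDL, so take no LDL counts from it.

If you also make filter-washed grids, graininess and indistinct LDL alone are no reason to discard them. Give your microscope day to the second column fraction from each of the five goats.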